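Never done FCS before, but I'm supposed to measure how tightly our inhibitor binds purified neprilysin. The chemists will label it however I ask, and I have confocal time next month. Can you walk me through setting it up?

Hold the fluorescent inhibitor at about 1 nM, titrate in neprilysin, and measure the fraction that diffuses slowly. Then compete it off with unlabeled inhibitor to get the affinity of your actual compound. Use the soluble ectodomain, which should slow the probe roughly fourfold. Check now that the confocal has photon-counting detectors, correlation software and a high-NA water objective.

Ask for a bright, hydrophilic dye such as Alexa Fluor 488 on a short PEG linker, attached at a solvent-exposed position away from the zinc-binding group. It must be HPLC purified, because free dye looks like unbound probe. Even on an exposed linker, the dye can greatly strengthen or weaken binding, so compare the probe's potency with the parent's before your session, and try another dye if it is much weaker.

Work in HEPES-buffered saline at pH 7.4 with 0.005% Tween 20 to limit sticking, and avoid EDTA, which strips the zinc. Focus about 20 µm above the coverglass, adjust the correction collar for maximum counts per molecule, and calibrate with 10 nM free dye and a pinhole of one Airy unit. Choose a laser power at which halving it leaves the diffusion time unchanged.

Measure probe alone, then with saturating enzyme, to establish the free and bound diffusion times. Prepare twelve enzyme concentrations spanning roughly 100-fold either side of the expected Kd, equilibrate for an hour, and record ten 10-second traces each, discarding those with aggregate spikes. Fit two components with both times fixed, plus a triplet term. Correct for any brightness change on binding, since contributions scale with brightness squared. Fit bound fraction with the quadratic binding equation, and reread one sample later to check equilibration.

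For competition, use enough enzyme to bind 50 to 70% of the probe, titrate the parent, and fit an exact competition model. Excess thiorphan should restore free diffusion.

If Kd is well below 1 nM, FCS will mostly give an upper limit. A fluorogenic substrate assay with tight-binding analysis is then better, and is worth running first anyway to set your concentrations.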